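Ultraviolet crosslinking is supposed to reveal which proteins touch RNA. You irradiate cells, extract the linked complexes, and compare them with a separate unirradiated extract. But more free protein is recovered when complexes are present, so enrichment overstates binding in every replicate. Whenever a signal includes passengers that the control lacks, repetition just makes the wrong answer more convincing.

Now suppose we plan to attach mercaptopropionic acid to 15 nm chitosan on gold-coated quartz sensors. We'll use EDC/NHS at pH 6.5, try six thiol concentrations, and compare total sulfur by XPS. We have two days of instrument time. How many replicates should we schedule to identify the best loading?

Before counting replicates, ask what else this total includes. Our likely passenger is thiol attached to the sensor's gold, and a thiol-free control won't contain it. With N-acetylcysteine, excess reagent apparently displaces such films and binds the metal, so sulfur soars as coating is lost. With our thiol this remains a suspicion, but we could end up confidently choosing the worst sensor. And unlike stray protein, this passenger would damage the thing being measured.

So give the first day to finding which concentrations leave the film whole. Compare dry thickness and gold signal with buffer-only sensors, and look for thiolate at 162 eV. Intact films should show no thinning, no rise in gold and no thiolate. Expect the first two warnings to come before the third. Use the scatter among passing conditions to set the second day's replicates, and compare only their 164 eV sulfur.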